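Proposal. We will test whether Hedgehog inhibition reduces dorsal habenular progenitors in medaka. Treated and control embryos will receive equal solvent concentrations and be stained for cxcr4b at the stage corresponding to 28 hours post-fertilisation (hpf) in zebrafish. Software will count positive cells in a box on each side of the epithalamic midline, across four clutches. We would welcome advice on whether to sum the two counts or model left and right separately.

Review. Solvent toxicity is the obvious objection, and your matched controls answer it.

Before choosing a model, consider that the software will accept any marked cell in the box as your cell type. A marker carried into a new species or stage may be expressed by other lineages, whose numbers are silently added to the total. Immunologists meet this in the mouse abdominal cavity, where counting all CD115-bearing cells as macrophages sweeps in apparent dendritic cells.

Your boxes may well include the edges of the pineal. In zebrafish at 28 hpf, bilateral cxcr4b chiefly marks pineal projection neurons, and can persist in mutants that make no habenular progenitors. Genuine habenular signal is then missing or limited to a few cells on the left. If medaka is similar, either analysis could report little effect despite complete loss.

In zebrafish, one scores cxcr4b at about 36 hpf, apart from the pineal, and confirms with brn3a at 48 hpf. I cannot assume that the pattern or timing transfers, so please add a wild-type stage series with fluorescent cxcr4b, HuC/D and nuclear staining. It should reveal which structure stains first and when essentially every embryo has habenular signal. Collect at that stage and replace the boxes with anatomical outlines excluding the pineal. Then retain left and right as separate measurements within each embryo, and reserve older embryos from every clutch for brn3a.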